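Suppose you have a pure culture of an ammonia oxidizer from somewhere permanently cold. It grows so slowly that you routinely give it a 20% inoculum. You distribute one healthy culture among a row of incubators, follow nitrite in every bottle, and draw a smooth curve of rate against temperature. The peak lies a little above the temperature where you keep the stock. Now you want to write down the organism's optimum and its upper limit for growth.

An experienced cultivator would stop at that 20% inoculum. With an inoculum fraction f, a batch allows about log2(1/f) doublings, so you have watched just 2.3. Cells can manage that briskly at a temperature they cannot sustain. They may slow in the second passage and again in the third, which is why one acclimation transfer is not enough. Your optimum could be a few degrees too high, and your upper limit further out still. Accumulating heat damage is a plausible explanation, though untested.

Here is how to run the experiment. Start triplicates from one active culture, spacing temperatures 2 to 3 °C apart around and above the maintenance temperature. Use 1 mM ammonium, take the inoculum at 600 to 700 µM nitrite, and measure the carryover on day zero. Sample warm bottles about twice weekly and cold ones every two to four weeks.

For each bottle, take the slope of ln(nitrite) against time during exponential growth. Note final nitrite too, because warmer bottles that stall sooner and lower are inhibited, however well they began.

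Now comes the step that matters most. Take the apparent optimum, its neighbors and a maintenance-temperature control through at least three passages, always transferring at the same nitrite level and dilution. Plot rate against passage number. Reject any temperature where rate or final nitrite keeps dropping relative to the control, and add passages if you are unsure. Fit no temperature model while rates are moving. The fastest stable temperature is your optimum, and it may also be the warmest stable one. List temporary activity separately.

Allow a year or more for the cold end. Check small nitrite gains against uninoculated bottles and for evaporation, and count cells before claiming growth at either extreme.

The evidence for this behavior is narrow, so never simply subtract a correction. If your rates hold across passages, your original peak stands.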